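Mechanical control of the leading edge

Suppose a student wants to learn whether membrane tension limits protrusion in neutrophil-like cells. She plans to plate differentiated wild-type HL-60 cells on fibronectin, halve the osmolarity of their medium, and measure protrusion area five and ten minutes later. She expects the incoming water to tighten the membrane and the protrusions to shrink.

A larger cell need not have a tighter membrane. Differentiated HL-60 cells without WAVE approximately double in volume under these conditions, yet the force needed to hold a membrane tether shows no detectable persistent increase. Bench experience suggests that wild-type cells do likewise. Smaller protrusions would therefore establish only a response to dilution.

Because laboratories obtain differing results, the student should test her own preparation. One serviceable approach, not yet weighed against others, is to record volume and tether force, add an equal volume of deionized water containing the usual supplements, and measure the same cells 3–15 minutes later, including both imaging times. An isotonic addition controls for handling, and a treatment known to change force demonstrates sensitivity.

If the cells swell, the positive control responds and the confidence interval excludes a meaningful rise, she should dilute further and repeat on intact cells. Ambiguous data call for a better measurement. She should start the protrusion experiment, with controls for other osmotic effects, once she has conditions that lift force clearly above sham.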